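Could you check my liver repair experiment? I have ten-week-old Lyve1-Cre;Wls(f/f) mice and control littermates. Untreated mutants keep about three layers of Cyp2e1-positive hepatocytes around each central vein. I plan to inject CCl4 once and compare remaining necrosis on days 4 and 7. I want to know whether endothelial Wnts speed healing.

Your mutants may have nothing to heal. Prior endothelial Wls loss can prevent detectable injury despite residual Cyp2e1. The evidence is limited, so run a pilot with bleeds before and on day 2. Other zonation mutants show reduced or unchanged injury, so staining cannot replace measurement.

For repair, switch to Cdh5-CreERT2;Wls(f/f). Give CCl4 on day 0, then three daily tamoxifen doses. Treat Cre-only controls identically, and include both genotypes without CCl4. Confirm comparable day 2 ALT/AST rises, backed by histology, before comparing recovery on days 5, 7 and 15.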